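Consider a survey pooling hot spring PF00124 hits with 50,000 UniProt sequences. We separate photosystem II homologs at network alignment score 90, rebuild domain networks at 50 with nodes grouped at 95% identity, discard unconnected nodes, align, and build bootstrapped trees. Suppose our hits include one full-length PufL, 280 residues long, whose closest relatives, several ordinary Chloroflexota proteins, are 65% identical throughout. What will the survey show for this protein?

We first ask whether this protein could be lost when we discard unconnected nodes, since that step could remove a divergent full-length sequence along with the fragments. It would have to lack even one match above the threshold. An alignment of 280 residues at 65% identity should give roughly 350 to 400 bits, corresponding to an alignment score of about 100 to 115. We therefore expect it to link to its Chloroflexota relatives even at 90, while the much more distant photosystem II D1 and D2 proteins separate away. The domain covers most of PufL, so when we rebuild at 50, those links survive with a wide margin and the protein is not discarded.

Grouping at 95% identity will not merge it with any reference, because its closest relatives are only 65% identical, and it should align readily. We will thus see it retained as its own node, connected to Chloroflexota PufL sequences, and placed with them in the tree on a distinct branch, probably with good bootstrap support.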